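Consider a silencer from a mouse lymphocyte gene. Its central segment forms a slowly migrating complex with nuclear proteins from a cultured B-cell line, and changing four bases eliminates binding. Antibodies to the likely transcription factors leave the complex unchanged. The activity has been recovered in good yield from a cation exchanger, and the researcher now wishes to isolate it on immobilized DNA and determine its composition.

The decisive choice is what each sample encounters before its final beads. Applied directly to normal and altered DNA, the fraction can yield so many incidental binders that the factor goes unnoticed. Factor also leaks into the control, making it look nonspecific.

Prepare four equally loaded bead portions and pass the **supernatants** along these routes:

- The experimental half goes from mutant beads to fresh wild-type beads.
- The control half goes from wild-type beads to fresh mutant beads.

Both are thereby precleared, but only the control is stripped of factor. Use gel-shift salt, titrated poly(dI-dC), and roughly one cold hour for each incubation.

Because experience with this procedure is narrow, monitor the supernatants by gel shift. If wild-type beads leave much activity, repeat the first round in both halves. Abandon the approach if mutant beads remove much of it or it decays during handling.

After identical washes and stepwise salt elution, analyze the active eluate and matched control by mass spectrometry. Prioritize enriched proteins with the most spectra and distinct peptides, and assay them in combination too, since individual subunits may be inactive.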